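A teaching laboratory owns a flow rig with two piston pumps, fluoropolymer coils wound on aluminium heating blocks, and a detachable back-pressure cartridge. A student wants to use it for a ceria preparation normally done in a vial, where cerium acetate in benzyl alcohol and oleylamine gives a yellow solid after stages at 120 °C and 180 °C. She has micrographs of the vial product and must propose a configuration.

**Question 1. What should each pump deliver?**

One should deliver 0.05 M precursor at 2 mL/min, and the other water at 1.5 mL/min. The streams meet at a cold tee before entering 1 mm bore coils, with 3 m for each temperature and 3 m for cooling. Without the water, the forming solid would block the channel.

**Question 2. Both blocks exceed 100 °C. Should she attach the cartridge?**

No, she should begin without it, because the boiling is wanted. Steam is thought to propel the organic droplets while ceria grows inside them. That explanation is inferred, but keeping the water liquid could forfeit the benefit. She should secure the outlet in a vented bottle behind a shield in the hood.

**Question 3. How will she know it works?**

Equal collection periods should give similar masses, at around twenty times a small batch's rate. Micrographs should show uniform single crystals shaped like the vial product, though roughly double the diameter. Transit time requires a tracer, since vapor makes the calculation from pump rates unreliable.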